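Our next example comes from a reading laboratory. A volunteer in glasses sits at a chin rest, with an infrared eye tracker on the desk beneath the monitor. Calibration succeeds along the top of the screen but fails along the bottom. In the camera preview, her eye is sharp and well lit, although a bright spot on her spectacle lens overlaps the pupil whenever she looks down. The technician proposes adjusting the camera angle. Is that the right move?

You may remember that we hesitate to blame the spectacle lenses when someone fails calibration in a Vive Pro Eye. Inside that headset, frames can press rubber flaps over the illuminators, and enclosed lenses can mist up. But look at where this tracker sits. It is on the desk, with no flaps for her frames to touch, and its image shows a clear, illuminated eye.

So the technician's ordinary explanation is the right one. The bright spot is a reflection, and it hides the pupil just where calibration fails. Change the camera angle a little, or slightly tilt the glasses, while watching the preview. Ask her to look at each corner of the screen, and check that the glare stays away from the pupil throughout.

Then calibrate again and validate with targets covering the whole passage, paying particular attention to the bottom lines. You want errors small enough to distinguish the words or lines you intend to analyze. Once you have that, let her start reading.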